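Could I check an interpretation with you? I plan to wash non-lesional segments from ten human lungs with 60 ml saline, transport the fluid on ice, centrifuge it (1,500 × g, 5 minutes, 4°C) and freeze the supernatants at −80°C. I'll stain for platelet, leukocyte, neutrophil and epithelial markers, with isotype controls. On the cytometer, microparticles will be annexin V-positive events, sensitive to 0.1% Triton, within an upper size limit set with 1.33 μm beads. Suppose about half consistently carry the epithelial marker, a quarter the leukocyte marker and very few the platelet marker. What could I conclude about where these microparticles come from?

I'll start with an epithelial cell lining the segment. If the lung has been resected, that cell loses its blood supply, is handled while warm, and then meets saline. It may respond by blebbing or starting to die, so I wonder whether annexin V-positive apoptotic bodies could distort the profile. Many would be too large for the gate or lost in the spin. Small ones would remain, but they would have to supply about half the epithelial events, and almost no leukocyte events, to erase the lead. That seems unlikely with prompt lavage, since apoptotic fragmentation generally takes hours.

Next I follow a macrophage into the tube. On ice its metabolism and shedding slow, and it is pelleted before freezing could rupture it. A microparticle beside it stays suspended. Thawing may damage it or expose more phosphatidylserine, but it should largely keep its parent's surface proteins. A platelet microparticle would survive the same journey, so processing doesn't readily explain their scarcity.

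I would conclude that epithelium is the largest source of the annexin V-positive microparticles detectable in this fluid, leukocytes contribute substantially, and platelets contribute little. That fits local release in the airspaces, with little contribution from blood. I'd count neutrophil events within the leukocyte quarter and leave the remainder unassigned. The proportions describe these lungs as sampled, without establishing whether activation or injury prompted release, or whether healthy lungs would match.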